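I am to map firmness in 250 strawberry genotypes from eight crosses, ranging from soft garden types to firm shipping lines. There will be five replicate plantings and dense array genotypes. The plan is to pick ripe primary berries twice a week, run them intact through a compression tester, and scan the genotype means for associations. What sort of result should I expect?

The obvious fear is too little variation to map, but with garden and shipping types in the same population I can dismiss that.

I am less easy about getting a single number from an object made of different tissues. In any such total, parts that stay constant water down the part that changes, and parts that move the other way subtract from it. Biofilm assays suffer from this: dissolve all the stain in a well, and a heavy ring of bacteria at the surface can conceal a real increase on the bottom.

My ring and bottom would be skin and flesh, with size and turgor mixed in. An allele that strengthens skin while softening flesh might barely register. That explanation is untested, but compression can certainly miss associations that trained hands find. So I should be prepared for few peaks or none, and must not read that as weak genetic control.

The evidence is narrow, so I'll collect both kinds of data. I'll train the assessors together on two nine-point scales, a thumb rub for skin and a gentle squeeze for flesh. We'll score three berries per plot on picking day, after the tester has had them. I'll fit each trait separately, with genotype fixed and date and assessor random. Both hand scores stay primary unless compression matches their heritability and their prediction of held-out genotypes.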